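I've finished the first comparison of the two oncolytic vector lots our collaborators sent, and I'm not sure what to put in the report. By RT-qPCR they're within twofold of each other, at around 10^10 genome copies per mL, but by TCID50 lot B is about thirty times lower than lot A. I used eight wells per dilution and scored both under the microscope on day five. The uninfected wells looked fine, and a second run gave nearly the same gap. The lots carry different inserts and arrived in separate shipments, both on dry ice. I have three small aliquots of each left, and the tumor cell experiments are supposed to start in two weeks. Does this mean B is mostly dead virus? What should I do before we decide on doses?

Not necessarily. B gives about thirtyfold less infectivity per genome in this assay, which is well beyond normal scatter, but that could reflect damaged particles or infection that is harder to see.

With different inserts, I'd first suspect that B spreads more slowly or causes subtler damage, so scoring by eye on day five undercounts it. Next is inactivation during production or shipping, including acidification by CO2 from dry ice. B could also contain more defective particles or unpackaged nucleic acid, both of which RT-qPCR counts.

Ask your collaborators now for their infectious titers, methods, freeze-thaw histories and replacement stock. Then use one aliquot of each for a side-by-side TCID50, reading on days five, seven and ten if the controls hold. If these are lentogenic Newcastle disease vectors such as LaSota, include Vero cells in serum-free VP-SFM with 1 µg/mL TPCK trypsin, scoring aggregates and monolayer disruption. HEK293 can read well for one construct yet barely round up with another, though that may not explain your whole gap. From the same thaw, count infected cells by staining for a shared viral protein after one replication cycle, and repeat the RT-qPCR after nuclease treatment.

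Similar infected-cell counts, or B catching up with time or on other cells, point to the insert. A drop in B's copies after nuclease indicates free nucleic acid. If B stays low throughout, it has fewer infectious particles, and I'd request a new lot.

Dose by infectious titer, using the staining results for both lots if B is simply slower or harder to see. If B needs far more particles, add a genome-matched comparison.

For now, report: "Genome concentrations were within twofold, but lot B's day-five TCID50 titer was approximately thirtyfold lower in two runs. The cause is under investigation."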